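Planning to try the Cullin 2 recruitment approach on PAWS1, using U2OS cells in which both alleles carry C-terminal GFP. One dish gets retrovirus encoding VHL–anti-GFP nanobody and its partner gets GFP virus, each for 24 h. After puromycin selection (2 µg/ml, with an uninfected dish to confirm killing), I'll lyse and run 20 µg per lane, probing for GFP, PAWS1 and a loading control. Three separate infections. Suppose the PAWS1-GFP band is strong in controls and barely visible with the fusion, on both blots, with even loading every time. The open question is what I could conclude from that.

Loss of signal with both antibodies, with even loading in three infections, means that the protein itself is depleted. Could either half of the fusion do this alone? The anti-GFP nanobody normally binds GFP fusions without destroying them, and VHL recognises hydroxylated substrates such as HIF1α, with no known reason to seek out PAWS1. Neither is a likely cause of near-complete loss, whereas joining them provides a direct route to ubiquitination. Separate nanobody and VHL controls would formalise the mechanism, but are unlikely to change this reading.

I could conclude that the fusion efficiently and reproducibly depletes endogenous PAWS1-GFP in U2OS cells, most likely through the intended recruitment to Cullin 2.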